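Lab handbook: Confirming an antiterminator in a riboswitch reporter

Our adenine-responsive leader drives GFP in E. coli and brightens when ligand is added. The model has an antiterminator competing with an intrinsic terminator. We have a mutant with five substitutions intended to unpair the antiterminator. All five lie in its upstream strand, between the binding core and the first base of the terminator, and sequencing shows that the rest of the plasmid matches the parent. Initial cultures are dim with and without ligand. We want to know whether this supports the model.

Compare the mutant directly with its parent. Extra controls become necessary when an antiterminator is broken by flipping pairs within the terminator stem, since a few flips can cause leakage even with complementarity preserved. Here the substitutions all precede the terminator, whose stem, loop and U-tract remain native. There is no rebuilt hairpin to validate, so a graded flip series with aptamer-deleted partners is unnecessary.

1. Start at least three independent colonies each of the parent, the mutant and cells lacking GFP. Separate colonies reveal biological variation, and the nonfluorescent cells supply the background.

2. Dilute each culture into defined medium with ligand or with solvent alone. Use a dose that fully induces the parent, so that a missing response is easy to see.

3. Grow the cultures together and read fluorescence and optical density at the same growth stage, using one gain setting. This keeps growth and instrument differences from passing for regulation.

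4. Subtract the medium blanks, divide fluorescence by optical density, and subtract the corresponding value for cells lacking GFP. Cellular background matters most when the samples are dim.

5. Confirm that the parent was induced on this plate. Otherwise, a flat mutant response could simply reflect a bad ligand stock.

6. Report corrected expression and replicate spread in both conditions. Fold induction alone cannot distinguish a switch that stays off from one that stays on.

If the mutant remains near or below the uninduced parent in both conditions, record it as locked off and as support for the antiterminator model. That is the expected behavior when an unchanged terminator loses its competitor. As with any disruptive mutation, word the conclusion to match the test: these upstream bases are needed for induction, as their proposed pairing predicts.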